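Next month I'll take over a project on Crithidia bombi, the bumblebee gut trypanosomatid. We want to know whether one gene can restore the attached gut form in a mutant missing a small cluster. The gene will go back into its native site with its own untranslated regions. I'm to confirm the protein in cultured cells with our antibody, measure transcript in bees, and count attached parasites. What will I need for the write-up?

If rescue fails, I'll need to know whether the protein was present inside the bee. In Leishmania major, an add-back can show culture protein and insect-stage transcript yet no detectable protein in the insect, which is reason enough to look here.

I'll stain parasites straight from bee guts, noting their forms, alongside wild type, the mutant and an intact-cluster add-back. If only the cluster rescues and my protein looks normal, I'll write "insufficient alone." Missing protein could either explain stalled development or result from it, so then I'll write "no rescue, sufficiency unresolved."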